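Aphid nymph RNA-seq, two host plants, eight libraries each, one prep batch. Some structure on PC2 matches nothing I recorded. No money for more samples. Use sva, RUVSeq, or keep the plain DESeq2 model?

I'd keep the plain DESeq2 model as the default and use sva if PC2 proves to be a nuisance that cuts across both hosts.

1. Plot PC2 against depth, mapping rate, duplication, rRNA fraction and genes detected. If one or two libraries drive it, inspect those and drop them only for a clear quality failure.

2. Read the top loading genes. Cuticle and moulting genes suggest differences in nymph age, while flight muscle genes suggest some were developing wings. Both easily go unrecorded.

3. If PC2 varies within both hosts, run svaseq on filtered, normalised counts, with host in the full model and an intercept-only null. Add one surrogate variable, two at most, to the design and give DESeq2 the raw counts.

4. If PC2 partly tracks host, stay with the plain model, because the plant may itself alter development and adjusting could remove real biology.

Compare fold changes between the fits. Similar estimates with smaller standard errors mean sva is helping, whereas large shifts mean those genes need cautious reporting. Decide on the diagnostics rather than the number of hits, and report the other fit as a sensitivity check.

I'd only prefer RUVSeq if you have trustworthy negative control genes.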